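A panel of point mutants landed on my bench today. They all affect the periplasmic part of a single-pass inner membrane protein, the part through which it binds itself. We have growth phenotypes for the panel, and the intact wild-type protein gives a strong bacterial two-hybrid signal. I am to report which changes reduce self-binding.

Mutating the existing plasmids is tempting, but anchored fusions can stay positive despite real defects, perhaps through crowding or bridging partners. My main constructs should lose the tail and membrane helix and carry no signal peptide, leaving the entire periplasmic region in the cytoplasm. That requires it to fold without periplasmic disulfides or cofactors. I'll tag its N-terminus with T18 or T25, mutate both copies, and verify a strong wild-type signal first. If a mutant fades but blots normally, I'll pursue it even when its intact version looks fine.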